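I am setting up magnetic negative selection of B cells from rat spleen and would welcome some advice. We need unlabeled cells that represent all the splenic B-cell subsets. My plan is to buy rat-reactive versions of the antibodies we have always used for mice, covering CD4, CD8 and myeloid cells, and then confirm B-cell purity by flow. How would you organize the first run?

Leave out anti-CD4, and deplete with CD3 or TCRαβ plus CD11b/c. Most marginal zone B cells are CD4-positive in rats, although they are negative in mice. Judging from staining alone, your cocktail could remove half or more while letting follicular cells through, and purity would reveal nothing.

First test each antibody on unseparated splenocytes, rejecting any that binds IgM-high, IgD-low marginal zone cells or follicular cells. After separation, divide each subset's absolute output count by its input count. Much poorer marginal zone recovery signals selective loss.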